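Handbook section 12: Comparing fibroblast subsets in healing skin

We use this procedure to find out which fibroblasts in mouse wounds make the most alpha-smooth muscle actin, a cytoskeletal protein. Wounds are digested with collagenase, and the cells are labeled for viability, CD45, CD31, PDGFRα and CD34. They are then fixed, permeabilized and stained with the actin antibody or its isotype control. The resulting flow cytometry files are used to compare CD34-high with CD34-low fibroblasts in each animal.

1. Use the permeabilized stain as it stands. Secreted factors that stick to cells need an additional surface-only stain and transcript data, because cells that collect them can resemble producers. This actin stays in the cell that made it, so those additions are unnecessary.
2. Gate live, single fibroblasts, because dead cells and doublets distort intensity.
3. Subtract each subset's control median from its stained median, because background can differ between subsets.
4. Compare the corrected values within each mouse, and report the brighter subset as expressing more, since the protein is its own.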